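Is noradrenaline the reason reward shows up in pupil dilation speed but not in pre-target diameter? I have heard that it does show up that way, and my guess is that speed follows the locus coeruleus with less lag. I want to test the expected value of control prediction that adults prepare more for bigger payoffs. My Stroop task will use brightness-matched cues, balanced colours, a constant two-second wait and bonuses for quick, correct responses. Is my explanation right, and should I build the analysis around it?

Build the analysis around the effect, which holds for your design. Bigger performance-dependent rewards make the pupil widen faster around the target, and pre-target diameter corrected to a pre-cue baseline misses the difference.

Your explanation is possible, but it has not been demonstrated. Plain diameter also picks up reward within 50 ms of target onset if you subtract the mean of the preceding 500 ms before the target. That is too soon to be a reaction to the word. So slope might do better merely because it looks later and has a closer reference point.

You can proceed without settling this. Compute one mean trace per person per payoff, regress diameter on time from −700 to +300 ms, and compare the coefficients with a paired test. Repeat with the fit stopping at 0 ms. A difference that survives was there before the word.

For your theory, preparatory effort is the likeliest reading, though arousal about the stakes could contribute. Preregister slope as your main test, and leave noradrenaline out of the hypothesis.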